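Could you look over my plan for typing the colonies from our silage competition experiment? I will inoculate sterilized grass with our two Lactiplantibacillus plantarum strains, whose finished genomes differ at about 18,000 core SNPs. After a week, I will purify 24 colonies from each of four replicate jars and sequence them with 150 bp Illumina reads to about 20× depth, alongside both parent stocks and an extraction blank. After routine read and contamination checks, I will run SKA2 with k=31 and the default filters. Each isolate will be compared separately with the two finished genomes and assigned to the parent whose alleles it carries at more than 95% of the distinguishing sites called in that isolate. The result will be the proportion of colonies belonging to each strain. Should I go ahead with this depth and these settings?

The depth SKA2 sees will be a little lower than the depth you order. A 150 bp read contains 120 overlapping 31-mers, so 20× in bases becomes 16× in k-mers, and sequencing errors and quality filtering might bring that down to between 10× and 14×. That range is only a guess, though. Strict quality filtering or a thin library could leave you much nearer the default minimum count of five, where a large fraction of real sites would disappear. In a study that inferred close relatedness from a small number of SNPs, that risk would justify tuning the threshold or sequencing deeper.

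Does a missing site do any such harm here? It drops out of both the numerator and the denominator of your score, so it lends no support to the wrong parent. With 18,000 differences to start from, retaining just a tenth would give you 1,800 calls, and about 90 would have to be wrong before a pure isolate failed your rule. Neither recurring sequencing errors nor a week of mutation should approach that. Each colony is compared directly with the finished genomes, so a weak library cannot cost the others any markers.

Your plan has ample margin, and the parent stocks already provide a check on it. Go ahead at 20× with k=31 and the default filters.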